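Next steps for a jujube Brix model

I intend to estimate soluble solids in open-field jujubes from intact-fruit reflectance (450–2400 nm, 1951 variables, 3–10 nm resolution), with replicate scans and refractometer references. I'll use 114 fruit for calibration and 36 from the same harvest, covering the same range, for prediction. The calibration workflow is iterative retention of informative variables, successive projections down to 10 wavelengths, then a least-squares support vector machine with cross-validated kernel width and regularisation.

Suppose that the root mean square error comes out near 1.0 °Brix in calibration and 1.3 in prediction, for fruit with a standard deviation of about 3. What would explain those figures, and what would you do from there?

An error of 1.3 °Brix against a standard deviation of 3 gives a ratio of about 2.3 and a prediction R² near 0.8. That is plausible for intact fruit. Sugar and water absorptions carry real information, while skin scattering, curvature, shallow penetration and differences between scanned tissue and sampled juice limit accuracy.

One concern is that ten wavelengths discard useful signal. To matter, the discarded variables would need to hold substantial independent information about sugar. However, the absorption bands are tens of nanometres wide, and the spectrum is sampled more finely than the instrument resolves it, so the 1951 variables are highly redundant. Successive projections specifically favours nonredundant ones. Some noise averaging is lost, but replicate scans partly compensate, so the full spectrum is unlikely to do much better.

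Overfitting could explain the gap, since wavelengths and model settings are chosen on the same 114 fruit. Some optimism is expected, but severe overfitting would give a much smaller calibration error and a prediction error closer to 3. With 36 fruit, the prediction error is itself uncertain by roughly 0.15 °Brix (one standard error), so a gap of 0.3 is unremarkable.

The figures are best explained by a working calibration with ordinary fitting optimism, provided the prediction fruit stayed out of selection and tuning. Report 1.3 °Brix as the within-harvest error, suitable for coarse sweetness grading. Keep the ten-wavelength model, inspect its residuals for bias and slope, and then test it unchanged on another harvest or orchard before wider use.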